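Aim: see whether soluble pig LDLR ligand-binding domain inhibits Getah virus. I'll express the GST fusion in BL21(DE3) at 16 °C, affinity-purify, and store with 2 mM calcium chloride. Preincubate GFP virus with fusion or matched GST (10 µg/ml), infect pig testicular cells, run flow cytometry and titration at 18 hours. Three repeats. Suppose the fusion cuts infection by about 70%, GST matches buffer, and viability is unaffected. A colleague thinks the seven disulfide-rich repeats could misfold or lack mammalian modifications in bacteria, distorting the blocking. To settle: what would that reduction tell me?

Let's start with which way misfolding would push the result. Each repeat needs three disulfides and a bound calcium ion, and the BL21 cytoplasm is reducing, so we may well have a mixture of folded and misfolded protein, with some oxidation occurring during purification. But damaged repeats generally lose binding. The same goes for a missing sugar, if the virus needs it. Those defects could explain a weak or negative result, but they don't readily explain 70% inhibition.

Do we have enough protein for a partly folded preparation to work? At roughly 60 kDa, 10 µg/ml is about 170 nM. Even if only a tenth were active, we would have around 17 nM, a large excess over the virions in an ordinary inoculum and plausible for multivalent binding.

Could misfolded material instead block nonspecifically? We would need sticky aggregates to disable most of the inoculum at this modest concentration. GST doesn't control for that perfectly, but it is a less likely explanation for a soluble, purified domain. GST matching buffer also argues against the tag or shared bacterial contaminants, and unchanged viability argues against toxicity.

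So we can read the reduction as showing that the soluble ligand-binding domain inhibits Getah virus infection in these cells, most likely by acting as a decoy that binds virions. Your colleague's point limits what we can say about potency, since properly folded mammalian protein might work at a different, probably lower, concentration. Proving direct binding, or that the cells require their own LDLR, would take separate experiments.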